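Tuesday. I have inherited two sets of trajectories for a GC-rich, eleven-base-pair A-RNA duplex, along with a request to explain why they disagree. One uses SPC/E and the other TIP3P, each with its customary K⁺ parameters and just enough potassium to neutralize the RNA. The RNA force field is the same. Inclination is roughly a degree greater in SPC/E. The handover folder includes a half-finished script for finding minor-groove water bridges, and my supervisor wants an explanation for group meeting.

I could finish the script, but a correlation between bridges and inclination would not identify the cause. These runs differ in their potassium too. The radius parameter and well depth are 1.59 Å and 0.43 kcal/mol for SPC/E, against 1.71 Å and 0.19 kcal/mol for TIP3P. The former puts more K⁺ against the phosphates and into the major groove, which could compact the helix through better screening. Equal numbers in the box do not guarantee equal numbers on the RNA.

So my priority is two new systems, SPC/E with TIP3P's potassium and the reverse. They are only diagnostic. All four need matching boxes and ion counts, since a much larger box can halve the contacts when only neutralizing ions are present.

I will run replicates of about a microsecond and check that their spread is well below the gap. Inclination gets averaged over the middle seven pairs. I will skip end-to-end distance because the ends fray.

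For the arithmetic, let A be SPC/E and B be TIP3P, with water first and ion set second. The ion contribution is [I(A,A) − I(A,B) + I(B,A) − I(B,B)]/2. Taking that away from I(A,A) − I(B,B) leaves the water contribution. If changing ions has clearly different effects in the two waters, I must report an interaction.

Next I need the bound counts. I will plot the distance from each K⁺ to the closest RNA atom and cut at the troughs, which should lie near 3.5 and 6.3 Å. I want to see whether extra contacts and extra inclination both travel with the SPC/E ion set.

Until then, I will tell the group that ion parameters are the likely main cause and that water probably contributes too. Support for this is narrow, so my swaps must test it for our duplex and force field. They cannot say which setup is closer to reality.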